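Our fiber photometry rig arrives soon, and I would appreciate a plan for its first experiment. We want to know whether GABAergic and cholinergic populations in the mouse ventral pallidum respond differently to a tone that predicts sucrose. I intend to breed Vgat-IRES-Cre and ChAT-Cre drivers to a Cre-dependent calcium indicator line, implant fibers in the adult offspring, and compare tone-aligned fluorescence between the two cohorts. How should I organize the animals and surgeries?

Deliver the indicator to your Vgat-IRES-Cre mice by adult virus injection. A reporter cross with this driver can also label most cholinergic neurons in the ventral pallidum, whereas adult virus labels very few. A fiber pools the light beneath it, so a cholinergic response could appear in both cohorts and make them look alike. The evidence comes only from a ZsGreen reporter in the basal forebrain, but plan as though your indicator line behaves the same way. The likely cause is passing Cre activity in development, which switches a reporter on for life.

1. Inject a Cre-dependent indicator AAV at eight weeks, after confirming coordinates in a pilot. A starting point borrowed from slice work is 30 nl of serotype 10 at about 1 × 10^12 genomes/ml, which you may need to adjust for photometry.

2. Inject the ChAT-Cre cohort too. ChAT-Cre crosses are usually about as specific as virus, so either would serve, but matching delivery simplifies your comparison.

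3. Give control mice a Cre-dependent, fluorophore-only virus. Inject Cre-negative littermates with the indicator vector to test for leak. That test establishes Cre dependence and says nothing about cell identity.

4. Implant the fibers and allow four weeks for expression.

5. Check your own labeling, because outcomes vary between laboratories. At recording age, cut 40 µm sections through the ventral pallidum of a few mice from each cohort, and stain overnight with goat anti-ChAT (AB144, 1:2,000).

6. Divide the number of double-labeled cells by the number of indicator-positive cells. Accept the ChAT-Cre cohort at roughly 90% or more, and otherwise change labeling method and restain.

Expect very few double-labeled cells in the injected Vgat mice. Once you see that, begin tone conditioning and compare the two virally labeled cohorts.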